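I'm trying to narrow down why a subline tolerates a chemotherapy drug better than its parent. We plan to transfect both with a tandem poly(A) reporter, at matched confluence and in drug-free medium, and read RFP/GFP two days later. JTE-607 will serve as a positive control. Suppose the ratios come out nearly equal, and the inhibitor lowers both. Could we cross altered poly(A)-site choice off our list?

I wouldn't cross it off. Your argument rests on a negative result from a model substrate, and its control tests something other than the comparison you care about. Detecting a perturbation in one kind of cell doesn't establish that an assay can detect a difference between kinds. When it can't, a false negative arrives looking well controlled.

Here the inhibitor would show that the plasmid senses cleavage activity. It wouldn't show that the plasmid registers whatever distinguishes the subline's genes from the parent's. The gap could read too small, and you would discard a real lead.

Transiently transfected poly(A) reporters can conceal differences between lines even while responding to inhibitors, and genomic integration can bring those differences out. This rests on few lines, and the mechanism is untested. Move your reporter into a doxycycline-inducible piggyBac vector, and make three polyclonal pools from each line, with matching pools for a control that has no proximal site. Select for about two weeks, induce together, and read at 48 hours. Compare control-subtracted log2(RFP/GFP), using pools as replicates. Drop the hypothesis only if these agree and 3′-end sequencing, including intronic sites, also shows little difference.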